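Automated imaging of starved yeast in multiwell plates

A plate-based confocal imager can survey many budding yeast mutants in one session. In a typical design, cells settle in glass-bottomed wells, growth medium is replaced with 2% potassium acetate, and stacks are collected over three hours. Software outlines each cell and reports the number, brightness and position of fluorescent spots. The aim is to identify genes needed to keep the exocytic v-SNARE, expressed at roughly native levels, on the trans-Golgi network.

A screen for lost spots works only if the control cells keep theirs. The customary reporter, GFP-Snc1, fails this requirement. Its familiar brightness owes much to overexpression, and at low levels it is diffuse in the great majority of starved cells. Controls and mutants would therefore both score near zero. GFP-Snc2 remains bright and punctate under the same treatment.

Build the parent strain by inserting the SED5 promoter and one GFP at the start of the chromosomal SNC2 gene. For the reference channel, fuse three mCherry copies to the C-terminus of Drs2. N-terminally tagged Tlg2 is an alternative for the early trans-Golgi network. Both are integral membrane proteins, which matters because starvation can strip peripheral markers from the Golgi and leave the software nothing to outline.

Tune spot detection for about five compartments in growing cells and one to three larger ones after starvation. Match wells by time in acetate, and report the proportion of spot-positive cells per channel before colocalization. Because support for these reporters is limited to one background and medium, pilot both paralogs first.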